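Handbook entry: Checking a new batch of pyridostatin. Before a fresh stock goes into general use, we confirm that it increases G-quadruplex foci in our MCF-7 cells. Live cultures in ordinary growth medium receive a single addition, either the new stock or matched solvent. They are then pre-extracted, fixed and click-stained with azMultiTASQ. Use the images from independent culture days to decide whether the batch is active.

1. Use solvent as the baseline. Pretreatment with the destabilizer PhpC can raise counts under this stain and would need its own baseline, but these cultures receive no pretreatment.
2. Count nuclear and cytoplasmic foci separately, since they can respond differently. Exclude nucleoli and hold thresholds constant so that counts are comparable.
3. Divide each day's treated mean by its solvent mean, because staining varies between days.
4. Test the log ratios against zero. Accept a reproducible increase, since the stock is the only difference between the groups.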